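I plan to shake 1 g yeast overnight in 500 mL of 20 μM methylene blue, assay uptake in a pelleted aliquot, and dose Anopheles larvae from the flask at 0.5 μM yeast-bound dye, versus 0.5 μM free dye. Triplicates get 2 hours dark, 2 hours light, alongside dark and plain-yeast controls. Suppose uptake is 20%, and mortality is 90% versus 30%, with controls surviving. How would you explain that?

Yeast takes up some of the methylene blue, and the rest stays dissolved in the flask. Pelleting an aliquot tells you the split, but it doesn't remove free dye from the suspension you dose with. At 20% uptake, that suspension holds 4 μM bound dye and 16 μM free. Reaching 0.5 μM bound takes an eightfold dilution, which brings along 2 μM free dye.

So your yeast group actually gets 2.5 μM in total, five times the comparison dose, and its free dye alone is four times higher. That could easily account for 90% versus 30% mortality. The surviving controls support light-dependent killing by the dye, but they can't separate dose from delivery. Larvae eating loaded yeast might contribute, but this result wouldn't show it.

I'd pellet and wash the yeast, measure the dye retained, and resuspend just before dosing at 0.5 μM, checking the supernatant for leakage. I'd also run the original flask's supernatant diluted eightfold. If that alone kills about 90%, carryover is enough to explain the difference.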